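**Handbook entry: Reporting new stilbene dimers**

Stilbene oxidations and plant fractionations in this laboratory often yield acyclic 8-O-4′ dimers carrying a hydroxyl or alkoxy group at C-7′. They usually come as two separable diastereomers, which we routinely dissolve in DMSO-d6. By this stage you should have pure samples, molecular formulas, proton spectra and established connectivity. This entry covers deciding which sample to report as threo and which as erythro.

1. **Do not assign from J(7′,8′) or ROEs in DMSO-d6.** The neolignan ranges, 7–9 Hz for threo and 3–4 Hz for erythro, come mainly from chloroform. Here both alcohols fall slightly above 6 Hz, so erythro passes for threo. The ethers are just as indistinguishable. Conformational averaging is the suspected cause.

2. **Obtain carbon spectra of both partners under identical conditions.** You must be able to trust differences of a few tenths of a ppm. Partners must share their C-7′ substituent, which affects the shifts more than configuration does.

3. **Find C-7′ and C-8′ from HSQC and HMBC cross-peaks.** Position alone can deceive you. In alcohols, expect C-7′ near 76 ppm and C-8′ near 83–84 ppm. In isobutyl ethers, the order flips, with C-7′ near 84 ppm and C-8′ near 82–83 ppm.

4. **Take the partner with both carbons downfield as provisionally threo.** This is the deciding comparison, and each carbon typically differs by 0.5–1 ppm.

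5. **Repeat at least one pair in acetone-d6.** Such modest shift differences need independent support. Choose alcohols where possible, because their couplings separate to about 7 Hz for threo and a little below 6 Hz for erythro. Use the H-8′ doublet, as the hydroxyl can split H-7′ by a further 5 Hz or so. Experience with this check is slight and does not extend to ethers.

6. **Require the two criteria to agree.** The wider acetone doublet should belong to the sample with the downfield carbons. If it does not, or you isolated only one isomer, describe the assignment as tentative.

7. **Match solvents when consulting the literature.** An erythro alcohol in acetone can resonate beyond its threo partner in DMSO, so a mixed comparison can invert your answer.

8. **Claim relative configuration only.** The approach depends on consistency with earlier NMR assignments and lacks crystallographic confirmation. Before extending it to cyclized dimers or other neolignans, try it on a pair of known configuration.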